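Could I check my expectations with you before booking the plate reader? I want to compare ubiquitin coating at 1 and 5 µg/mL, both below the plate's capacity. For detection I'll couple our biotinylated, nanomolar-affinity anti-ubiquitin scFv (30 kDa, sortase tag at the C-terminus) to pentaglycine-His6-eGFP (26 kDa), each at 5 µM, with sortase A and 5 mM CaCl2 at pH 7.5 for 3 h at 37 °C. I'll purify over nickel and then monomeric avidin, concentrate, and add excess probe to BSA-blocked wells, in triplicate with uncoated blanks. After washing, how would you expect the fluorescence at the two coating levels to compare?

The first thing I would consider is whether attaching eGFP could spoil the scFv, given their similar sizes. To erase the signal, it would have to unfold or obstruct most of the probe. Here, though, you are joining two already folded proteins under mild conditions, through the scFv's C-terminus, which lies away from the antigen-binding loops. The sortase motif, glycines and His tag provide a spacer, and eGFP tolerates N-terminal additions well. A modest affinity loss would matter little with excess probe and would affect both coatings similarly.

Sortase ligation is reversible, so equimolar reactants will probably give incomplete conversion, and leftover scFv could compete with the fluorescent probe. Your purification handles this: nickel retains the His-tagged eGFP species, and avidin then selects those carrying the biotinylated scFv. Provided the biotin is on the retained part of the scFv, upstream of the cleavage site, incomplete coupling mainly costs yield.

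The remaining question is proportionality. Being below the plate's capacity does not guarantee equal adsorption efficiency, and a 56 kDa probe can cover neighbouring 8.6 kDa ubiquitin molecules. This could compress the ratio, but flattening it would require the lower coating already to support a nearly packed probe layer. That is unlikely, since only part of the ubiquitin will remain adsorbed with its epitope accessible. As a rough estimate, even a few tenths of a picomole of bound probe gives a few nanomolar eGFP in 100 µL, within reach of a good reader.

I would expect the 5 µg/mL wells to be clearly brighter than the 1 µg/mL wells, with both above the uncoated blanks. After blank subtraction, the difference should be severalfold, approaching fivefold if adsorption and binding stay proportional and probably somewhat less in practice. Go ahead and book the reader, using black high-binding plates and about 485 nm excitation and 510 to 520 nm emission.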